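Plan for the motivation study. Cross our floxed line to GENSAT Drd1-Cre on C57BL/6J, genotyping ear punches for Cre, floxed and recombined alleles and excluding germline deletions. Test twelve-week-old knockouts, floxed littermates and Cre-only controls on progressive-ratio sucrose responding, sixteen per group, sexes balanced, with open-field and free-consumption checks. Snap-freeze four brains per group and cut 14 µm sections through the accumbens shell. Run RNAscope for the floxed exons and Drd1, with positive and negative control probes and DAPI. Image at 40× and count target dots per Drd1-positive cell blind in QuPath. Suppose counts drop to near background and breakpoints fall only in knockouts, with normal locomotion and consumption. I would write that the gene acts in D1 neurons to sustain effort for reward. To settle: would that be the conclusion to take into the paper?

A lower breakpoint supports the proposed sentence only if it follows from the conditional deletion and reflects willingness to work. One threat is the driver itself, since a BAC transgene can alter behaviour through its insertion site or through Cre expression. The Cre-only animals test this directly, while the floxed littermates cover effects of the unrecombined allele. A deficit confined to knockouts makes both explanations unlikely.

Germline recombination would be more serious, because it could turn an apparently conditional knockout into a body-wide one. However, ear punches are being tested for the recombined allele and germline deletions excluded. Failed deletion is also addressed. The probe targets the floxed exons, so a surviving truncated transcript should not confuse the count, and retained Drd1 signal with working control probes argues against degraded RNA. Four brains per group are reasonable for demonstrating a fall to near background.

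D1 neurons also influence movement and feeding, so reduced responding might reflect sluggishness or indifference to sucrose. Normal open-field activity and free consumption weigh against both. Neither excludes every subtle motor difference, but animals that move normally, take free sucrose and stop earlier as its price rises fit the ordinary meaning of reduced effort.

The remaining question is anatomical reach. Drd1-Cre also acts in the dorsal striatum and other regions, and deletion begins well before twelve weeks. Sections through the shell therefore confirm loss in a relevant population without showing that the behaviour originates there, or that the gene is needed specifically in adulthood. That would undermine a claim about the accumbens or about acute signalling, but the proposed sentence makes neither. It does require that the loss be confined to D1 neurons, so would any control reveal loss in neighbouring D2 neurons, which also influence effort? Ear punches miss recombination restricted to the brain. Cre-only mice have no floxed allele to lose, the control probes test only the staining, and the counting discards every Drd1-negative cell. Selective and broad deletion could therefore give identical results.

Even brief Cre expression deletes permanently, which makes broader loss conceivable. Its extent cannot be reasoned out, but there is limited experimental evidence for GENSAT Drd1-Cre: most shell D2 neurons can lose the transcript as well, although few adult cells express both receptors. This may not hold for every allele or founder line, and the mechanism is unproven. If it happens here, the lower breakpoints could reflect D2 loss or combined loss.

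The D1-specific conclusion should wait for one addition. Co-label Drd2 in the same four brains per group, and compare target dots in those cells between knockouts and Cre-negative littermates processed together. Signal near control levels would support the sentence. A substantial fall would support only the claim that deletion with this driver, affecting both populations, reduces effort.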